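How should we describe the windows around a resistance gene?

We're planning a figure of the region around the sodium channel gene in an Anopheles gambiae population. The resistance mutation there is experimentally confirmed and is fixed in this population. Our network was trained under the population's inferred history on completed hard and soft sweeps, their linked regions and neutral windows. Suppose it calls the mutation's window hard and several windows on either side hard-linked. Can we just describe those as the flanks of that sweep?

Yes, that is the right reading.

Linked calls become misleading when a selected allele is still on its way up. In Anopheles simulations, a network that has seen only completed sweeps usually calls a partial hard sweep linked, even with the target in the middle of the window. Not every lab sees the same behavior, so anyone searching for spreading alleles should try their classifier on simulated partial sweeps. If it often gets them wrong, they should add partial hard and partial soft classes, each with a linked counterpart.

Your mutation, though, is fixed. Its sweep is complete, and windows beside a completed sweep are exactly what your linked classes were trained to recognize. You also know the target from experiments, so you aren't depending on the network to discover it.

I would make the figure this way:

1. Plot the calls in chromosome order, with their class probabilities, and mark the mutation's position.
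2. Apply your normal quality filters and show heavily masked windows as missing, so that readers don't mistake gaps for neutral sequence.
3. Confirm that the linked calls form runs adjoining the mutation's window. An isolated call far along the arm shouldn't automatically be assigned to this sweep.
4. Shade the central window and the adjoining runs as one region. Treat its edges as approximate, since their resolution depends on your window size and spacing.
5. Count that region as one sweep. Lying in a flanking window doesn't make a neighboring gene an additional candidate.
6. In the legend, cite the experimental evidence for the target and state that the allele is fixed.

Retraining would add simulation work without addressing any difficulty in this figure. Keep your current network, and label the windows on both sides as the flanks of the completed resistance sweep.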